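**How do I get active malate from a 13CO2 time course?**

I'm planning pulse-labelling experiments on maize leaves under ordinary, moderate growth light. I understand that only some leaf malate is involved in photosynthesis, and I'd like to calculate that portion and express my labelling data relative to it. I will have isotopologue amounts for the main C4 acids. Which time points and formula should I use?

Your best bet is to use aspartate as a reference during the opening seconds. The familiar formula, 100 minus percent unlabelled malate (m0) at 30–60 min, also captures malate that labels far more slowly than aspartate. It can come out at least twofold above the early estimate.

With photosynthesis steady, collect replicates at 0, 5, 10 and 20 s, plus some at 1–5 and 30–60 min. Verify that aspartate m0 drops below 10–20% in one phase inside two minutes. Then fit the following to percentages from the 0–20 s samples alone:

malate m0 = a + b × aspartate m0

The active percentage is 100 − a. To rescale your data, remove total malate × a/100 from the m0 amount, leave the labelled amounts alone, and recompute the percentages.

You are assuming that active malate and aspartate label equally fast, so this isn't proven to be more accurate. Labs also get mixed results, sometimes with hardly any gap, so calculate both estimates with confidence intervals. If they match, the plateau is fine. Otherwise, report the regression with its assumption and call the higher plateau an upper bound.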